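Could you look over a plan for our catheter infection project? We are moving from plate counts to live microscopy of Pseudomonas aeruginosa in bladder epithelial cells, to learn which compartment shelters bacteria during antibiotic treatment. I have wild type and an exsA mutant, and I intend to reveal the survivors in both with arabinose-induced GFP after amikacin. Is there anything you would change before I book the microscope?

Yes, relabel your wild type with GFP under a type III secretion promoter, and keep the inducible plasmid and arabinose for the mutant alone, which cannot activate that promoter. Induction can dampen secretion and cytoplasmic spread, so your plan could wrongly suggest that both strains shelter mainly in vacuoles. The reporter errs the other way by missing bacteria with secretion switched off, so add inside/outside antibody staining of parallel fixed wells. Try both labels on wild type first, as the evidence comes from a single background and construct.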